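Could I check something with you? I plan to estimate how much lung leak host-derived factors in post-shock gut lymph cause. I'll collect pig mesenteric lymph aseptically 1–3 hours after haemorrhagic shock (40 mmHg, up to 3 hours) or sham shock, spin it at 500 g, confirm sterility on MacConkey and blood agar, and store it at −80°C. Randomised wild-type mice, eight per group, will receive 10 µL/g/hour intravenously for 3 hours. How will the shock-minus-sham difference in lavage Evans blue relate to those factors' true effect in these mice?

The main thing to weigh is whether shock lymph carries anything active besides host-derived factors. Shock can weaken the gut barrier, and neither negative cultures nor a 500 g spin excludes endotoxin or other bacterial fragments. Any excess in shock lymph would survive the sham subtraction and be credited to the host.

The dose matters, though. You will give 30 mL/kg in total, or about 0.75 mL to a 25 g mouse. Even allowing an illustrative 1–10 ng/mL of endotoxin, that delivers only 0.03–0.3 µg/kg. Mice are relatively resistant, and producing clear lung leak within hours with systemic endotoxin generally takes doses of roughly milligrams per kilogram. The lymph would need to be contaminated far more heavily than is likely for an early, aseptic, culture-negative collection. Synergy with host factors could narrow that gap, but is unlikely to close it.

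The infusion is also substantial, roughly 40% of a mouse's blood volume, and consists of foreign proteins. Both could raise background leak. However, it is spread over three hours, and the sham group receives the same volume from the same species. That period is too short for a new antibody response, and any immediate reaction to pig material should be largely shared. It would take enough background injury to saturate the readout or strongly amplify the shock response to distort the comparison, and neither is the likely outcome.

I would expect the shock-minus-sham difference to be a reasonable estimate of the extra leak caused by shock-induced host factors, with no large bias in either direction. It applies to this dose of spun, frozen and thawed lymph in these mice, and excludes any activity already present in sham lymph. An endotoxin assay with spike recovery on both sets of lymph would support the attribution, but the design can go ahead as planned.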